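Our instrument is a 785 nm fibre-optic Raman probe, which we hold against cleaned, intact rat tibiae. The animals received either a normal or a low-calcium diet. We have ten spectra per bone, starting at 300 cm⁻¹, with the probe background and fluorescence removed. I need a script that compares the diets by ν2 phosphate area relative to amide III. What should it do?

Your script must separate mineral from the matrix shoulder at roughly 380–410 cm⁻¹. That feature belongs to the tissue, so a probe collects it just as a microscope does. Summing across it flatters calcium-poor bone, while treating it as background sacrifices phosphate.

1. Remove leftover slope using anchors at 370–378 and 495–505 cm⁻¹, then crop to 375–500 cm⁻¹.
2. On the grand average, fit an organic Gaussian near 392 cm⁻¹ (bounds 388–397) plus four phosphate Gaussians initialised at 420, 430, 450 and 460 cm⁻¹. Require non-negative amplitudes, and prevent the four from widening over the shoulder.
3. Refit spectrum by spectrum, allowing only slight changes in position and width.
4. Drop the organic component. Sum the rest, using area = 1.0645 × height × full width at half maximum, and normalise to amide III.

Evidence for these settings is sparse and comes from high-resolution 633 nm spectra, so inspect your residuals around the shoulder and rerun from several initial guesses. If your probe's resolution leaves the total unstable, integrate 410–460 cm⁻¹ above the step 1 baseline and report that some organic bias remains.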